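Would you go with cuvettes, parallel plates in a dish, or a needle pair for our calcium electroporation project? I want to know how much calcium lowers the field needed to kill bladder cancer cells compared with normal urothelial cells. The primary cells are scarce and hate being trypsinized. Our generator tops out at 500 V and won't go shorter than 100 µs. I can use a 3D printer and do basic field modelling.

I'd use the needle pair on adherent monolayers. The primaries stay attached, and each well sees a continuous range of fields, so you get a threshold per well.

Print a jig for 24-well plates holding a 1.2 mm cathode and 0.5 mm anode, both stainless, 2.2 mm apart, centre to centre, touching the bottom. At 100 µs, a thinner cathode can collect bubbles that distort the field. Start with eight 100 µs pulses at 1 Hz and 220 V, giving roughly 1,300 V/cm at the midpoint. Adjust on the cancer line until the border lies 0.3 to 1 mm from the anode, then match that border to a modelled field contour.

Compare 0, 1 and 5 mM added calcium in HEPES-buffered saline without phosphate or bicarbonate, which precipitate it. Add it five minutes before pulsing, restore medium after 20 minutes, and stain with calcein and propidium iodide at 2 to 4 hours, before detachment and regrowth can shrink the lesion. Bubbling and shrinkage vary between labs, and calcium may kill slowly, so watch your strongest train for gas and check each cell type up to 24 hours, staining later if lesions keep growing. Include unpulsed calcium controls and report each cell type's fractional threshold drop, ideally across three donors. Keep exposure brief and identical, because calcium makes urothelial cells differentiate.

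Parallel plates in a dish are better if the borders prove ragged or you want a bulk readout such as ATP. A 3 mm gap gives up to about 1,670 V/cm, but each field costs a well. I'd reserve cuvettes for pilot work on the cancer line, since they need many detached cells.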